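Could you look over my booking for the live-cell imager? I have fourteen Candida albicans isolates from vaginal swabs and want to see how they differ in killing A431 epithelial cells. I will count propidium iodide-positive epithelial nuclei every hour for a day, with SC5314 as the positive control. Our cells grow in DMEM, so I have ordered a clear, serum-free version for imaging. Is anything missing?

Change the order to RPMI-1640 without serum or phenol red. Killing depends on hyphae, whichever instrument records it, and most vaginal isolates make few in serum-free DMEM. SC5314 filaments anyway, so it could pass while your isolates give misleadingly flat curves.

Rest the monolayers overnight in serum-free RPMI, then use the clear RPMI for both wells and inoculum. Add one yeast per 100 cells and image for 24 hours. These conditions come from enzyme-release assays, so first try a few isolates on your imager, looking for hyphae and more death than in uninfected wells.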